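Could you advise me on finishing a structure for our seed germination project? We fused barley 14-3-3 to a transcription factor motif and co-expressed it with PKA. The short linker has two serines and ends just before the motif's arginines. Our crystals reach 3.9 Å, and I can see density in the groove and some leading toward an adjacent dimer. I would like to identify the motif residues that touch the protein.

People usually copy a known complex, but that presupposes the site and direction. PKA may phosphorylate a linker serine preceding those arginines, which could bind backwards instead. Trace the peptide-free density from the donor subunit's conserved C-terminal tryptophan and count residues, allowing at most about 3.5 Å each. A continuous path too short for your motif's serine implicates the linker. Refine each feasible site identically in both directions, compare omit maps, and report ties as ambiguous. Evidence for reversal is sparse, so check whether a linker lacking serine and threonine changes the density.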